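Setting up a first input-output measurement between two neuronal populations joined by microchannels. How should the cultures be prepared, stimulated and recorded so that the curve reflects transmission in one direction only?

Use asymmetric channels to favor growth from source to target, stimulate only the source or its axons, and confirm pharmacologically that the target response is synaptic. Geometry alone rarely gives complete directionality.

Align the device on a microelectrode array coated with PEI or polylysine and laminin, with electrodes under both chambers and at least two along several channels. Channels about 500 µm long and 3 µm high, tapering from 15 to 3 µm toward the target, are a good start. Plate around 1,000 to 2,000 cells/mm². With straight channels, seed the target five to seven days later so source axons fill them first. Record at about DIV 18 to 24.

If you stimulate in the channels, spikes also travel backward and can trigger source bursts that add uncontrolled input. For a glutamatergic source, suppress these with CPP and CNQX on that side, starting at 50 µM each, and keep the target level about 2 mm higher. Check that source bursts vanish while target responses persist. Avoid TTX here, since it may seep into the channels and block the stimulated axons.

For the measurement:

- Let cultures settle for 20 minutes at 37 °C with stable pH, then record ten minutes of baseline.
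- Deliver biphasic pulses, negative first, at 100 to 200 µs per phase. Try eight levels from 5 to 50 µA, within your electrodes' charge limit.
- Give 20 to 30 trials per level in random order, five to ten seconds apart, excluding those just after spontaneous bursts.
- Sample at 20 kHz or more, blank the artifact, and count target spikes from roughly 5 to 50 ms, subtracting baseline.
- Plot output against the forward volley in the channels as well as current, since the volley measures the input actually delivered.

A major contaminant is antidromic firing of target neurons whose axons reached the stimulation site. Spike order along the channels shows how much spontaneous traffic runs backward. Antidromic responses have nearly fixed latency and follow 50 to 100 Hz trains, whereas synaptic responses jitter and fail.

For glutamatergic inputs, finish with 10 µM NBQX and 50 µM APV in the target, now keeping its fluid level lower to confine them. The response should vanish while the volley persists. Exclude units that still respond. If reverberating bursts obscure the curve, shorten the response window or raise magnesium to 2 to 4 mM. If reverse growth is substantial, express channelrhodopsin only in the source and stimulate optically.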